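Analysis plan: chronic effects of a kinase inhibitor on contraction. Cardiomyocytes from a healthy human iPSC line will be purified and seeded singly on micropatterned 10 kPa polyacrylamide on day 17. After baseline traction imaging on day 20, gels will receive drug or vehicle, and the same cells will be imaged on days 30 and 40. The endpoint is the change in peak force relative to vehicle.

The usual choice would be to restore glucose after lactate purification. That gives larger, stronger cells on day 20, but they then weaken and die sooner, especially on stiff gels, so declining controls could obscure drug effects. Both arms will therefore stay in purification medium from day 12 through day 40, without glucose recovery: glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, changed every two days. Because results vary between laboratories, we will first check force and retention in untreated cells in both media through day 40.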